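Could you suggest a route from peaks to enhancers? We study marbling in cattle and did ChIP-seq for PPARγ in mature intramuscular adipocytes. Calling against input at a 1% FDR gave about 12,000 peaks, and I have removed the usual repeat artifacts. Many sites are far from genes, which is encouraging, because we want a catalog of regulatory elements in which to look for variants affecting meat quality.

First get a DNase map of bovine adipocytes. Cells from another fat depot should serve. Keep only peaks whose strongest 250 bp directly overlaps a sensitive region, and save the others separately.

PPARγ mostly occupies open chromatin, and significance against input does not tell you what will validate. Even at your cutoff, a quarter or more of calls can lie in closed DNA. These are mostly distal and tend to fail ChIP-qPCR, so you would be chasing variants in false enhancers. Evidence across factors is limited, so test random kept and discarded sites in fresh ChIPs.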